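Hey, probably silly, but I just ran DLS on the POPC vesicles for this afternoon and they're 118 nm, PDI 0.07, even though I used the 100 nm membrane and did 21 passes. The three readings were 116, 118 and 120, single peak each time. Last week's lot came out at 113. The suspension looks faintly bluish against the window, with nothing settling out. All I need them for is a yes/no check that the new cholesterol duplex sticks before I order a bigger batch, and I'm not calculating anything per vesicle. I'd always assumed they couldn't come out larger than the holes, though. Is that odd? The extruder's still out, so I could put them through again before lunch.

That's not odd at all, and I wouldn't extrude them again. POPC through a 100 nm membrane commonly reads around 110 to 130 nm. Vesicles are soft enough to deform through pores a little smaller than themselves, and DLS weights its average towards the larger ones because they scatter much more light.

A PDI of 0.07 with a single, repeatable peak means you have a nicely uniform batch, and the faint blue is just how small vesicles scatter. The 5 nm difference from last week is ordinary variation between preparations. More passes would gain you a few nanometres at best, which makes no difference to whether the duplex sticks.

Wash up the extruder and use them as they are this afternoon. If you have the same duplex without cholesterol, run it alongside so you know that any binding comes from the anchor before you order more.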